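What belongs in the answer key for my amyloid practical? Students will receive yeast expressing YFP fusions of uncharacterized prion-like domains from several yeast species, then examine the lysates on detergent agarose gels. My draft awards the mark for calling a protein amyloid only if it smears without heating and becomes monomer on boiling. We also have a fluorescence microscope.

That key would reject real amyloid formers. When Ogataea methanolica Sup35 fusions are expressed in S. cerevisiae, both NM-YFP and N-YFP still smear after boiling, and N-YFP gives no smear without it. My own view is that these amyloids are exceptionally stable to heat and that the N polymers start out too big for the gel. I would not bet either way on your unknowns.

Have students divide each lysate in loading buffer, boil one tube for 7 minutes, and leave its partner on the bench equally long. Each gel should include S. cerevisiae Sup35 amyloid, which must collapse. That also shows the class why boiling everything would lose positives.

Award one mark for treating a smear in either lane as evidence of amyloid, and another for saying that it falls short of proof. Give the rest for checking that assemblies in cells both stain with thioflavin T (30 μM, 20 minutes) and withstand 10% 1,6-hexanediol (10 minutes, with a permeabilizing agent). Delete the collapse requirement, and credit a negative call only when both lanes lack polymers.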